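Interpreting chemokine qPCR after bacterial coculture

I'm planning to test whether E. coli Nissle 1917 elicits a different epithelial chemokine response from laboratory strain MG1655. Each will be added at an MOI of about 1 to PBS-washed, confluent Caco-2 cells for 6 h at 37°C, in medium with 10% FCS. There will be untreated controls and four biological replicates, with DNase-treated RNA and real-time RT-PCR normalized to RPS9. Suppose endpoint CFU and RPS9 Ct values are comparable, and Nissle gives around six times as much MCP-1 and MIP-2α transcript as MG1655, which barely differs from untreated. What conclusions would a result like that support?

An MOI of 1 describes only the start of your experiment. As a rough estimate, a million bacteria in 2 ml, doubling every 30 to 40 minutes, would undergo nine to twelve doublings and approach several hundred million to a billion per ml. Oxygen will probably become limiting in the last hour or two, with glucose falling and acid accumulating. Chemokine transcripts can rise within about an hour, so you are measuring a response to dense coculture.

Could that stress explain the difference? It would need to be considerably worse with Nissle. Both strains reach similar numbers, yet MG1655 leaves these transcripts near baseline, which argues against crowding alone inducing them. Stable RPS9 Ct values also argue against gross cell loss or a shifting reference.

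A subtler possibility is that both cultures plateau, so matching endpoint CFU hides an earlier Nissle lead. However, the estimated growth puts any plateau late, and even a twofold lead represents only one doubling. MG1655 would still have spent hours at tens to hundreds of bacteria per cell with almost no response. Timing could alter the exact ratio, but is unlikely to create the whole contrast.

Your result would support a strain-specific response: under these conditions, Nissle induces about sixfold more MCP-1 and MIP-2α mRNA in Caco-2 cells at 6 h than MG1655, at comparable final bacterial loads. It would not yet establish protein secretion, leukocyte recruitment, the bacterial factor responsible or any connection with probiotic benefit.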